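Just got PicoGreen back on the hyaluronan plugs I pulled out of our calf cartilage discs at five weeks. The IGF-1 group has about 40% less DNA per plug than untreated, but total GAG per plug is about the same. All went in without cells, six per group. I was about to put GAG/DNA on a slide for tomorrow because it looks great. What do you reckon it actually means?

Most likely the IGF-1 plugs contain fewer cells, and the ratio looks good because its denominator fell. The same GAG over 40% less DNA gives about 1.7 times the GAG/DNA, but that only means more productive cells if those cells made the GAG. Calf cartilage sheds plenty of GAG that can lodge in a plug, and hyaluronan can add background in a DMMB assay. Either could give similar totals regardless of cell number.

IGF-1 does stimulate proteoglycan synthesis, so more output per cell is plausible, but these data can't establish it. Lower DNA could also reflect cells left on the cartilage when you pulled the plugs.

Fewer cells might even mean better preserved cartilage. The articular surface can erode in culture and release cells, and IGF-1 may have limited that. Evidence for this link is mixed, so if you kept the discs, grade surface erosion blind on vertical sections and plot it against plug DNA. Smoother IGF-1 discs would suggest protection.

For tomorrow, show DNA and GAG per plug side by side with all six points, and say: "IGF-1 plugs contained less DNA and similar total GAG." Check tonight that the DNA readings sit comfortably above your lowest standard and that one or two plugs aren't driving the difference.

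Afterwards, digest unused plugs as blanks for both assays, and run DMMB at pH 1.5 to suppress the hyaluronan signal. Next time, include plugs in freeze-killed discs as a rough measure of passive uptake, and section some constructs intact with safranin O to see whether matrix surrounds the incoming cells. Radiolabelled sulfate incorporation in freshly removed plugs, normalised to DNA, would test synthesis per cell directly.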